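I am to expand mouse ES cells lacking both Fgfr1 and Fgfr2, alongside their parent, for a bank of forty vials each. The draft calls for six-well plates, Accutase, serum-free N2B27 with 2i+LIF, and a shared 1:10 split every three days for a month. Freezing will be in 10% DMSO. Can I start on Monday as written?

The shared schedule assumes that losing a signal costs nothing once a drug blocks its downstream pathway. But an inhibitor and a deletion need not be equivalent, and any growth deficit multiplies with each passage. If these mutants lag, fixed splits will thin them out and leave my bank short.

Fgf4-null ES cells can proliferate severely more slowly in prolonged serum-free 2i+LIF, even with MEK inhibited. Nobody knows why, and the evidence comes from one background, so for receptor mutants this is only a suspicion.

Before fixing the schedule, I'll run sister cultures with and without 10% fetal bovine serum and plot cumulative doublings throughout. A serum-responsive slowdown should make the curves separate. Splits will be no thinner than the counted fold expansion. If the curves part, I'll adopt the Fgf4-null routine: maintain on fibronectin in 2i+LIF plus 10% serum, and withdraw serum at least one day before experiments.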